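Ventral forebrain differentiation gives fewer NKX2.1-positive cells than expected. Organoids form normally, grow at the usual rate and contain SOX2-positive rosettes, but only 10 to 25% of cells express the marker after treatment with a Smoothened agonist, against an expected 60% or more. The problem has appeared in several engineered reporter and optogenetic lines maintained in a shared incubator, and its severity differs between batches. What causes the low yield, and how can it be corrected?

The likeliest cause is Hedgehog stimulation that is too weak or too late, since neural induction looks normal and several lines are affected. Check these in order.

1. The agonist may have degraded or be underdosed. Use fresh single-use aliquots, try 0.25 to 1 µM SAG, and replace it at least every two days. Compare your usual start with one three or four days earlier, as competence to ventralize declines.
2. Endogenous WNT varies between batches and favors dorsal or caudal fates. Add 2 to 5 µM XAV939 during neural induction, and standardize starting cell number.
3. The stocks may have drifted or acquired mycoplasma. Test them, and thaw early-passage cells with a normal karyotype.
4. Prolonged stray light or dark activity can suppress Hedgehog in lines carrying a cyclase such as bPAC, possibly even when it is cytosolic. Shield those plates from neighboring LEDs, cytosolic controls included, although this would not explain reporter-only lines.

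To separate these, run one affected line beside its parent with old and fresh agonist, with and without XAV939, and measure GLI1 and PTCH1 48 hours after adding agonist. Weak induction points to the drug or the cells' responsiveness. Good induction followed by low NKX2.1 points to timing or regional identity, with low FOXG1 suggesting caudal drift.

Confirm the counts by antibody, since reporters can silence. If yield stays low, combine 1 µM purmorphamine with 100 ng/mL recombinant SHH.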